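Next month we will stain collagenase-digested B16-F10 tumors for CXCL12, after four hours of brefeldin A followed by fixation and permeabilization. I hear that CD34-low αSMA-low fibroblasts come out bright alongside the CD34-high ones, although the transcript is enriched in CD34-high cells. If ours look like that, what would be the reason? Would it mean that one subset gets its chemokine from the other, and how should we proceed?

They look bright because the stain detects protein on both sides of the membrane, and most of the CXCL12 signal from CD34-low αSMA-low cells is on the outer side. Brefeldin A stops secretion without dislodging anything bound there.

How the protein gets there is unresolved. Capture from other cells is possible, but so is retention of the subset's own product. Binding could also take place during warm processing, so you can't assume that these cells are coated in the intact tumor.

Plan on two CXCL12 stains from each digest, one on chilled, intact cells and one on permeabilized cells. Use the same antibody, with a background control for each condition. This shows which subsets have mostly external signal, though it cannot trace the supplier. For evidence of production, add single-cell RNA sequencing, or qPCR on sorted subsets next to a known producer.

If the CD34-low αSMA-low cells have plenty of transcript, keep them as candidate producers. Otherwise, say that they carry surface-associated CXCL12, and leave its origin out of your conclusions.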